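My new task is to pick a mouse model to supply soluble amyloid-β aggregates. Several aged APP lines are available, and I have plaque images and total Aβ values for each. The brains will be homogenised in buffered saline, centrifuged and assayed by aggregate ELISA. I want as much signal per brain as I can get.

I must match plaque compactness to spin force before choosing. At 16,000 g, diffuse plaques probably contribute suspended fragments, while dense cores mostly pellet. A fast-aggregating line with loose deposits can therefore win despite less total Aβ and fewer small oligomers, so I would start there. At 100,000 g those fragments sediment, and I would favour dense-plaque lines.

Since the evidence is slim, I will assay each candidate's supernatant before and after the harder spin. One minus the after-to-before concentration ratio tells me how much of my signal is sedimentable.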